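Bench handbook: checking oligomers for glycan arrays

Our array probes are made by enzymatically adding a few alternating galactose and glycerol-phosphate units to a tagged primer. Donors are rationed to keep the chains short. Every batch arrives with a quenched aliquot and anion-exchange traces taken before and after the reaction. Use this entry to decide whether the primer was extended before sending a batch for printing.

These traces reflect opposing shifts: galactose brings elution forward and glycerol-phosphate holds it back. Five added repeats may leave the peak almost stationary.

1. Mix the aliquot 1:1 with 2 M sucrose so that it sinks into the well.
2. Run a 25% polyacrylamide gel with primer, single-transfer and known short-product standards, because resolution needs confirming.
3. Include a primer-free reaction, since chains can start unprimed.
4. Image fluorescence before Alcian blue and silver staining, which may miss tiny chains.
5. Accept a primer-dependent ladder or smear distinct from primer and single-transfer bands, even if the HPLC peak never moved.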